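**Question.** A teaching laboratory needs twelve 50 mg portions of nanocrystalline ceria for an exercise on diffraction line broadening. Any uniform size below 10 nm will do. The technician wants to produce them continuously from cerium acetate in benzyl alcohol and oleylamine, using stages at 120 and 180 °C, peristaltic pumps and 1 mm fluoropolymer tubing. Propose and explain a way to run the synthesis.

**Model answer.** The task involves crystallization in a conduit with little room to spare. Unless something keeps newly formed solids moving, they are liable to gather and dam the flow. Here the ceria forms in the heated tubing, which clogs if it receives only the reaction mixture, leaving the class short of samples.

An immiscible carrier can divide the mixture into droplets. Water appears disqualified by its boiling point, yet in this system its boiling is useful and should be allowed. The tube stays unblocked, probably because expanding steam pushes the still-liquid droplets through. Pressurizing the line might sacrifice that advantage.

The technician should pump 0.05 M dried cerium acetate in 7:3 benzyl alcohol and oleylamine at 2 mL/min, and water at 1.5 mL/min, into an unheated T-fitting. Each heated stage and the cooling stage needs 3 m of tubing. The secured outlet should discharge, with no regulator, into a vented receiver behind a fume hood shield. About forty minutes should provide the 600 mg, as uniform crystals near 6 nm.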